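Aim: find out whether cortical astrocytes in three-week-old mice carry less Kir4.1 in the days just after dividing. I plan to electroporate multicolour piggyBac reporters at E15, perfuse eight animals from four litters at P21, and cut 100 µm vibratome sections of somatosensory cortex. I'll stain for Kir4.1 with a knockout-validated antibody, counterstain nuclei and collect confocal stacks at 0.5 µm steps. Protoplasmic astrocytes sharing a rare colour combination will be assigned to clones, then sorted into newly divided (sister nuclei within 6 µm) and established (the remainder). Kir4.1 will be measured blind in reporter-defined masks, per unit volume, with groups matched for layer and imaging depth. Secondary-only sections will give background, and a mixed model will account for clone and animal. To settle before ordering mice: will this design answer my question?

An astrocyte reaching P21 has a history, so I start by following it. Its ancestor takes up the reporters at E15, and its lineage expands in the cortex mainly during the first postnatal week, with division becoming uncommon after the second. Following mitosis, some sisters move apart, while others stay with their cell bodies touching and grow territories in opposite directions. Nothing obliges them to separate on a schedule.

That worries me, because two nuclei within 6 µm at P21 could easily have been neighbours for a fortnight. With so few cells still dividing, these old pairs probably outnumber fresh ones, while recent sisters that separated quickly would be called established. Shared colour tells me about ancestry but gives no date. Kir4.1 also rises as astrocytes mature, so any brief dip may be long over by perfusion. A null result could therefore hide a real effect, and a difference could reflect life as a closely apposed pair.

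The measurement itself troubles me less. Antibody penetration and light loss vary through a 100 µm section, but the groups are matched for depth. Knockout validation and secondary-only sections address specificity and background. Unrelated cells could share a colour, although rare combinations limit that risk. Perfusion should fix the cells too quickly for total Kir4.1 to change much. None of these safeguards, however, establishes when a cell divided.

I am fairly confident that the design risks answering a question about spacing rather than recent division, so I would make two changes. First, I would give EdU over a defined window, roughly P17 to P20, and compare labelled sister pairs with matched unlabelled astrocytes, keeping nuclear distance only as a description. Second, I would pilot that labelling in a few animals before ordering the full cohort, because reporter-positive cells that divided so late may be very scarce. If they are, the question would have to be asked at a younger age, when division is still common.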